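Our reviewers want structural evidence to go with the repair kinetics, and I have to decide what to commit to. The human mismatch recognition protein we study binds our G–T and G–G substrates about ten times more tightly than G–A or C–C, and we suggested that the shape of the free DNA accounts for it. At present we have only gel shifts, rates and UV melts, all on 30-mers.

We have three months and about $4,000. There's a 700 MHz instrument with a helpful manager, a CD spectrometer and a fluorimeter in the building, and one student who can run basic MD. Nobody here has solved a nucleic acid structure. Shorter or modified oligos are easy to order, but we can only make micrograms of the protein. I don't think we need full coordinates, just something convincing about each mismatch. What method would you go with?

I'd use proton NMR on short, unlabelled duplexes. It reports on pairing and stacking at each mismatch without protein or a structure calculation.

Order five duplexes of 12 or 13 pairs, covering the four mismatches and a matched control. Keep your substrate's immediate flanks, use G–C ends and share strands where possible. Allow roughly $2,000 for purified 1 µmol syntheses, and confirm instrument charges first. Aim for 0.5 mM in 3 mm tubes, with 10 mM phosphate at pH 6.5, 100 mM NaCl and 10% D2O.

Spend the first month on imino spectra from 5 to 45 °C, starting with the control and G–T, whose wobble gives an unmistakable imino–imino NOE. Use the second for NOESYs in water (150 ms) and D2O (60 and 250 ms) to identify pairing, syn bases and stacking. Keep the third for analysis, and recruit help with assignments now. Check G–A and C–C at your assay pH too, because protonation changes their pairing.

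G–G often swaps between syn/anti and anti/syn, which can hide the strong syn H8–H1′ NOE. If it looks broad, trap one orientation with a single N1-methylguanine. Check for its downfield syn C8 by natural abundance 13C HSQC, and that the remaining iminos barely move.

If NMR stalls, neighbouring 2-aminopurine gives a quick, less specific fluorescence comparison of stacking. CD is too global, and MD is best kept for illustration.

Promise the reviewers local pairing and dynamics, and soften the shape claim. MutS proteins sharply kink DNA, so ease of deformation may matter more than free shape.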